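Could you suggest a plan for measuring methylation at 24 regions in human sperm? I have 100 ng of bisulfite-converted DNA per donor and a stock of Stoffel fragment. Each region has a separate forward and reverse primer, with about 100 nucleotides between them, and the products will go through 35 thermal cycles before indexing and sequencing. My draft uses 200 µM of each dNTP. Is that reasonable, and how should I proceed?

Yes, keep 200 µM of each dNTP.

Nucleotide concentration needs unusual care when Stoffel fragment and Ampligase fill and close inversion probes on converted DNA. Correct circles then compete with empty and chimeric ones, and a long fill at 5–50 nM can give more inserts. That behavior varies between labs, so anyone making such circles should check it by titration. You have separate primer pairs and no ligation. This is ordinary PCR, which consumes far more nucleotide than a single fill and would starve at nanomolar concentrations.

1. Check that the primers match the converted sequence and avoid CpGs where possible, so that methylated and unmethylated molecules amplify similarly.
2. Test each pair alone, using the supplier's buffer and magnesium recommendations. Run an annealing gradient and look for one band of the expected size.
3. Combine compatible pairs into pools. Move any that form strong primer dimers into separate pools, since dimers consume reagents and reads.
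4. Amplify with your planned dNTP concentration. Include a no-template control to reveal contamination, along with known mixtures of methylated and unmethylated DNA to reveal amplification bias.
5. Clean up the products, add indexes with a few further cycles, and check fragment sizes before pooling.
6. Sequence a few donors first and count reads for every region. Raise primer concentrations for weak regions, lower them for dominant ones, and redesign pairs that keep failing.
7. Estimate conversion from cytosines outside CpGs, which should read almost entirely as thymine. At each CpG, calculate methylation as C reads divided by the sum of C and T reads.

Process the remaining donors once all the regions you need have adequate coverage and the control mixtures read close to their known values.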